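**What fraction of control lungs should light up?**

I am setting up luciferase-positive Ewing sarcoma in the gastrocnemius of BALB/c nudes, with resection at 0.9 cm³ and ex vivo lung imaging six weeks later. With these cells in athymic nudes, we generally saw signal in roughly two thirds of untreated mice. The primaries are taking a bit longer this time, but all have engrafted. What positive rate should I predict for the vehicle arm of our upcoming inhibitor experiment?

**Accepted answer**

Predict close to zero by luminescence, but provisionally 50–60% by histology, and build the experiment around histology. This host can have lung deposits about as often as athymic nudes while keeping them too small to detect, even in excised lungs. Your slower primaries are a warning of that. More mice will not solve it, and a later necropsy may not either.

After imaging, fix every lung and examine regularly spaced H&E levels. Record whether foci are present, how many there are and how large they are. Verify questionable ones with a human tumor marker, and recut negatives to see whether your spacing is adequate.

Size the arms on those slide-based rates. At 80% power and two-sided 5% significance, a drop from 60% to 20% needs around 23 evaluable mice each, while a drop to 30% needs around 42.

Not every lab sees this, the data are slim, and slow growth is only a plausible explanation. Test it on about ten untreated mice by counting how many histology-positive lungs actually glowed.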